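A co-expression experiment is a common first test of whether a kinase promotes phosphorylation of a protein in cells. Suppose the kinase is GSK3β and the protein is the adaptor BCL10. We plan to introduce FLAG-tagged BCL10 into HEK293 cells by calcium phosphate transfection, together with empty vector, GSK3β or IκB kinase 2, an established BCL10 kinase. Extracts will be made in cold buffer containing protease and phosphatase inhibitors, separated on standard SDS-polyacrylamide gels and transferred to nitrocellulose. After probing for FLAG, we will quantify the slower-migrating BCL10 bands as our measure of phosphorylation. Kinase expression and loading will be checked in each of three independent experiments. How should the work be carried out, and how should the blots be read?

I'll follow BCL10 from the cell to the blot. Once expressed, it could acquire modifications other than phosphate, so could a slower band mislead me? Ubiquitin adds about 8.5 kDa per copy and SUMO more, giving widely spaced bands, while cleavage generally speeds migration. A tight cluster just above the roughly 32 kDa main band, resembling the IKK2 pattern, is very likely phosphorylation. Cold buffer and inhibitors should preserve it, and FLAG detection should be largely indifferent to it.

At extraction, some overexpressed BCL10 could stay in the pellet as filaments. That would distort my comparison only if the kinase substantially changed which forms dissolve. I have no particular reason to expect that, and one comparison with a whole-cell SDS lysate would show it.

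I would therefore proceed as planned, keeping BCL10 plasmid and total DNA constant, harvesting at about 24 hours, and running the three conditions together on a well-resolved 12% gel. From unsaturated exposures, I would divide the slower bands by total BCL10 in each lane. Empty vector sets the baseline, which may already include some shifted protein, and IKK2 should increase it. A reproducible increase with GSK3β means that it promotes BCL10 phosphorylation in these cells, which I would confirm by collapsing the bands with lambda phosphatase on washed FLAG immunoprecipitates. Kinase-dead GSK3β would test the need for catalytic activity, while direct phosphorylation would require purified proteins. An absent shift would leave open phosphorylation that does not alter mobility.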